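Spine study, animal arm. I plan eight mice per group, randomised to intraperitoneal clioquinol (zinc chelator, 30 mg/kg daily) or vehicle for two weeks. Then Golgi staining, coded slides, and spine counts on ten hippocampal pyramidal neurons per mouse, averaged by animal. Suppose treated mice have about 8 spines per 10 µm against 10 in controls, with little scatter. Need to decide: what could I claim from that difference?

Golgi staining fills a sparse sample of neurons completely, so spines are counted per length of dendrite on individual, intact cells. Averaging by animal gives eight independent values per group, and coding protects the counts from bias.

Could the drop just reflect clioquinol killing neurons? Missing cells would not enter the count, so death alone would not lower this ratio. The sampled cells would have to be widely degenerating, or have lost much of their input. That is unlikely at 30 mg/kg for two weeks, a regimen mice generally tolerate, and degeneration on that scale should be evident as beaded or shrunken dendrites on the same slides.

I can therefore claim that two weeks of clioquinol lowers spine density on hippocampal pyramidal neurons by about 20%, or 2 spines per 10 µm. With randomisation and little scatter, the difference should be statistically clear. I will report the animal means and a confidence interval, and describe the result as consistent with a role for zinc in maintaining spines.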